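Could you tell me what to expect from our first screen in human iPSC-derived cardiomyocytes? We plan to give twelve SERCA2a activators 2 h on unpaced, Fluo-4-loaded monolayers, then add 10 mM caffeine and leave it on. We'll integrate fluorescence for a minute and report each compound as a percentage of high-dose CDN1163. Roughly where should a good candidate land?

That depends on what goes into your 100%, since one compound defines the whole scale. When a reference has a second action that feeds the same signal, the extra becomes part of the standard, and anything with only the intended action seems to fall short.

Your integral combines how much calcium is released with how long it stays in the cytosol. With caffeine holding the release channels open, the store can't retain calcium, so clearance falls mainly to the Na⁺/Ca²⁺ exchanger. In mouse HL-1 cells, 2 h with CDN1163 raises the peak but also stretches half-decay with dose, from about 3 s to 50 s, possibly by slowing that exchanger. Other activators can raise the peak and stay at 3–5 s. For your cells this is only a suspicion, but if it carries over, a good candidate could land far below 100% and be discarded.

Pilot your highest CDN1163 dose beside vehicle to find out. Record 10 s of baseline, then sample at least every 2 s for two to three minutes. In the screen, replace the integral with ΔF, peak minus baseline, as a percentage of the same plate's mean vehicle ΔF. Time the fall from the peak to baseline + ΔF/2 in every well, and rank only doses without marked slowing. Keep CDN1163 to show that the plate responds, but don't let it define 100%.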